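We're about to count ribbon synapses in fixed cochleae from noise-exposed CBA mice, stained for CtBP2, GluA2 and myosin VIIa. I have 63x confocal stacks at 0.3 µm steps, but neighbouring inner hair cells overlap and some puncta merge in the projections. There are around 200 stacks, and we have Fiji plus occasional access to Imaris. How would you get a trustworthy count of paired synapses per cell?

Count in 3D and divide the paired puncta by the number of inner hair cells in a defined stretch. That avoids both projection artefacts and having to draw boundaries between overlapping cells. With 200 stacks, I'd batch the work in Fiji and save Imaris for checking difficult ones.

- Blind the filenames and map each stack to frequency with the Measure Line plugin, since noise damage is strongly place dependent.
- Count roughly 10 to 15 cells per stack using their CtBP2-stained nuclei, confirmed by myosin VIIa. Draw the boundaries between cells at each end, and reject stacks that cut off the synaptic pole.
- Check voxel calibration and channel registration, subtract background and smooth lightly. Use a slightly expanded myosin mask so you retain the GluA2 patches, and exclude nuclei.
- Detect each channel separately with 3D Maxima Finder and 3D Spot Segmentation in the 3D ImageJ Suite, using seeded watershed to split touching puncta. Set thresholds by one rule relative to local background.
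- Pair puncta one to one, starting with a centre separation of up to about 0.7 µm and tuning it on controls. Shifting one channel by 2 µm should make most pairs disappear. Report orphan ribbons and GluA2 patches separately.
- Validate against 15 to 20 stacks counted by hand in orthogonal views, spanning groups and frequencies. Aim for agreement within 5 to 10%, then freeze the settings and inspect an overlay from every stack.

Make sure the error is similar in both groups, because noise can change punctum size and brightness. Unexposed CBA mice should have roughly 15 to 19 synapses per cell in the mid-cochlea, with fewer at the ends and nearly all ribbons paired. Many orphans in controls usually mean weak GluA2 staining.

If Fiji can't split the clusters, try deconvolution or Imaris Spots, starting at 0.5 µm diameter with axial elongation, and use the same method throughout. Average by mouse at each frequency, and treat the mouse as your replicate.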